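What an assay sees may be only a small, hard-wearing piece of its target, so damage to the whole is a poor guide to loss of signal.

I've been reading about pulldowns from RNA splicing reactions. Harsh Empigen detergent removes loose associations, and people expect only direct or crosslinked contacts to remain. However, one protein assembly, the exon junction complex, clamps shut on RNA and withstands it. Even a subunit that doesn't bind RNA directly recovers it, with no crosslinking needed.

The general point is that a treatment's reputation can't tell me how each structure will fare.

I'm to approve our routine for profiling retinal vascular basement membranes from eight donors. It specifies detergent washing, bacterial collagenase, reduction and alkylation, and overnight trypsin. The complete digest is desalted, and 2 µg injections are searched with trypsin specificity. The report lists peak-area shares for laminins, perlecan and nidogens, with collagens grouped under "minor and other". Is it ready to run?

That last category takes collagenase at its reputation, as the splicing workers did Empigen. The helix is indeed lost to our search, but collagen IV's compact NC1 ends resist the enzyme and probably give plenty of peptides. Unlike the clamp, they won't stay on a solid support, so keeping the supernatant matters. Our report would bury a major signal.

The bench steps can stand, but the template must change. Collagen IV is a leading component of these whole digests, at around 13–21% of matrix peak area. I'll give it rows for each chain and their sum, and include it in the matrix total. I'll also require no insoluble residue and an α1:α2 ratio near 2:1, with tolerances set from our own replicates.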